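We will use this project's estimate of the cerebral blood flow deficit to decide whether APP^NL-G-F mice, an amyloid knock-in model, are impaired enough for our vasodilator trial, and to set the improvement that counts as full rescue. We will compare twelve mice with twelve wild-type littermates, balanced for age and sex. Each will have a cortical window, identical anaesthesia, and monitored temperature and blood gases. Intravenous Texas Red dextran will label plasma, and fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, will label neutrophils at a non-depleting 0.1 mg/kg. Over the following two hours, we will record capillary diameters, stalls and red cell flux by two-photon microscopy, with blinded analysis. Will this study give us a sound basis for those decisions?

Reduced cortical flow in amyloid mice can arise partly from neutrophils sticking in capillaries, so the label binds a cell that may cause the deficit being measured. At high doses, anti-Ly6G releases these stalls and improves flow within minutes, before neutrophils are depleted. Being non-depleting therefore does not establish that it is inert.

Is 0.1 mg/kg too little to matter? A 25 g mouse receives 2.5 micrograms, which at 150 kDa is about ten trillion molecules, or roughly 15 nanomolar in plasma. Allowing two million circulating neutrophils and a generous million sites on each, antibody still outnumbers those sites fivefold. Marrow will absorb some, and occupancy need not mean impaired adhesion, but substantial coating is plausible throughout the two hours. Giving both groups the same dose would not cancel an effect, because the mice with more stalls have more to gain. The gap could shrink, making the model look too healthy and setting the bar for full rescue too low.

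Surgery and anaesthesia also alter flow, but identical windows and anaesthesia, with monitored temperature and gases, deal reasonably with that. Dextran at tracer doses should barely change viscosity and has no comparable reason to favour one genotype. As for numbers, twelve animals per group gives about 80% power for a difference of 1.2 standard deviations, counting each mouse once. That is adequate for finding a deficit large enough to treat, although no sample size would correct a bias introduced by the label.

As written, I would not rely on the study for either decision. Findings differ between labs, and I am unsure whether this low dose relieves stalls appreciably, but the possibility is credible and bears directly on the number you need. Record diameters, stalls and flux with dextran alone first, since cells already show as shadows against the plasma, and base both decisions on those measurements. Give anti-Ly6G only afterwards, to identify the cells in the remaining stalls.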